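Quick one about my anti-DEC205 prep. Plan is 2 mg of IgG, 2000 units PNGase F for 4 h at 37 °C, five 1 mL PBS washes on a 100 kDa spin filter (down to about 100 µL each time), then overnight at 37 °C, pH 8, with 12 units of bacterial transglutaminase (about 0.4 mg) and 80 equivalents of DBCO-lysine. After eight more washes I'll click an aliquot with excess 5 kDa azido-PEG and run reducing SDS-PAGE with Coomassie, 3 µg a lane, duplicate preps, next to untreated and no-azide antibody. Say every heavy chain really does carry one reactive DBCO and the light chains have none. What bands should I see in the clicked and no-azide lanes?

Reduction separates IgG into heavy chains of about 50 kDa and light chains of about 25 kDa. PNGase F removes roughly 2 to 3 kDa of glycan from each heavy chain, while DBCO-lysine adds back well under 1 kDa. One PEG adds 5 kDa of real mass, but its bulk and unusual interaction with SDS generally produce a larger apparent shift.

Enzyme carryover could add bands. Transglutaminase, at about 38 kDa, starts at one fifth of the antibody mass, so complete retention would put roughly 0.6 µg in each lane, which would be clearly visible. Falling below Coomassie detection requires around 95% removal or better. The enzyme is well below the filter cutoff, and even if each wash removed only half, eight washes would leave just a few nanograms per lane. PNGase F, at about 35 kDa, starts at a much lower mass and goes through all thirteen washes. Neither should be visible.

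Leftover DBCO-lysine could also compete for the azido-PEG, but only if it approached the amount of PEG added. Eight roughly tenfold washes reduce 80 equivalents to a negligible level, even allowing for imperfect clearance. With excess PEG and adequate reaction time, the click should approach completion.

The no-azide lane should therefore show two bands: a heavy chain at about 48 to 50 kDa, slightly below the untreated heavy chain, and a light chain at about 25 kDa. The clicked lane should show the same light chain and a single, somewhat broader heavy-chain band at roughly 55 to 65 kDa, with little or nothing remaining at the no-azide position. No ladder is expected, because each heavy chain carries only one DBCO. At 3 µg per lane, about 2 µg of heavy chain and 1 µg of light chain will make this pattern easy to see.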